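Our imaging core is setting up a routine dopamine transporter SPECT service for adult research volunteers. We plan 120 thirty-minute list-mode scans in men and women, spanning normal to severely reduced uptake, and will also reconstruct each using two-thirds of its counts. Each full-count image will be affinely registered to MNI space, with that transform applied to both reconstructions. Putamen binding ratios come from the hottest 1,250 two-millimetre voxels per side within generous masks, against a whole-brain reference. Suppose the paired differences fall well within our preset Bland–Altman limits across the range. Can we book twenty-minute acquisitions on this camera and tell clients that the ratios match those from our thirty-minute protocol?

We start with the estimator. Choosing the hottest voxels favours upward noise, so fewer counts could inflate the ratio, particularly in a depleted putamen. But we select those voxels in each reconstruction and include severely reduced uptake, so that bias would appear in our paired differences. The whole-brain reference contains so many counts that it adds little noise.

Next we ask what a real twenty-minute scan would lack that our simulated one has. The clearest answer is the transform from the full-count image. If noisier images registered differently, our comparison would hide the error. However, two-thirds of the counts raises relative noise by only about 22%, and we are fitting twelve parameters to an entire head, which stays visible even when striatal uptake is poor. We would expect very small changes in position and scale. We then average the hottest 10 mL per side within generous masks, so the selected region follows the uptake through small shifts. With tight anatomical regions or nonlinear warping we would worry more, but here the shared transform is unlikely to conceal a meaningful difference.

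Our two reconstructions also share counts, which makes them agree more closely than separate scans would. That is appropriate for asking how much a volunteer's result changes when we collect less data in the same session. Our limits describe that change, and we are making no claim about test–retest repeatability.

Finally, we consider time itself. At the usual imaging delay, the binding ratio changes little over ten minutes, and a shorter scan should suffer less motion. Keeping the same orbit and angles with shorter dwell gives the counting statistics we have simulated. With 120 scans across both sexes and the uptake range, our limits should be reasonably well estimated.

Given that result, we see little risk in booking twenty-minute acquisitions on this camera and telling clients that, with this pipeline, the ratios match our thirty-minute protocol within the preset limits.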